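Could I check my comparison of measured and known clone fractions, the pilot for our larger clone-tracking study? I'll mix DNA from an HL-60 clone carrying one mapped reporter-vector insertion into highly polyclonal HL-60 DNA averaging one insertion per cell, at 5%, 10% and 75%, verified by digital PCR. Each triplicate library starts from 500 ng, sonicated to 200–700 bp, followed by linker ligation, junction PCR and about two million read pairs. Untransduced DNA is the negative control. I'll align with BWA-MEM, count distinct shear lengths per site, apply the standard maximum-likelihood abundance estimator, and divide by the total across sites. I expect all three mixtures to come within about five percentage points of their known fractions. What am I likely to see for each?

Let's start with how many molecules go in. At roughly 6.5 pg per cell, 500 ng is about 75,000 genomes, so your mixtures contain around 3,800, 7,500 and 56,000 copies of the clone's junction. Two million read pairs should cover the recovered molecules well, and counting shear lengths removes most PCR bias. Both populations average one insertion per cell, so the denominator is fair too.

But sonication also fixes how many distinguishable labels a site can have. A 200–700 bp window offers only about 500 lengths. Each background site is rare and gets counted almost perfectly, while all the clone's molecules compete for those same 500.

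Does the estimator rescue that? It corrects for coincident lengths using how many remain unoccupied, so it works until nearly all are filled. With evenly used lengths, that happens at about 500 times ln(500), or 3,000 molecules. Beyond that, additional molecules leave almost no trace, apart from rare lengths in the tails.

So recovery matters, and we haven't measured it. At 10% recovery, the clone contributes about 380, 750 and 5,600 molecules. The first two are correctable, but the third is saturated, and an estimate near 3,000 against 1,900 background molecules gives roughly 60%. At 30% recovery, the lower two still look workable, while the top mixture reads around 35%. Recovery of only a few percent could keep all three in range, but I wouldn't count on an inefficient library. Triplicates would share this bias, and neither deeper sequencing nor the negative control would remove it.

I therefore expect the 5% and 10% mixtures to land within your tolerance, with 10% slipping low if recovery is very good. The 75% mixture will probably read substantially low, plausibly 30–60%, with an unstable estimate. I'd run the pilot with a random molecular barcode in the linker and count barcode and shear length together, keeping the length-only calculation for comparison.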